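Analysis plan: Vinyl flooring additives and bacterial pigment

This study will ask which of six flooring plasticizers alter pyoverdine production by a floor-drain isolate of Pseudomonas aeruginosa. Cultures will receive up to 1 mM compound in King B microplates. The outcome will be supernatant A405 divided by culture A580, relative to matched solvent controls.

Plate negatives will remain provisional, because this format misses reductions of roughly 20–80% that some plasticizers cause at 1 mM in M9 succinate flasks. That occurs in at least one strain, so we will check our isolate.

Each negative will be regrown in triplicate at 1 mM, in shaken 50 mL Erlenmeyers containing 5 mL of M9 succinate, alongside solvent controls and cell-free compound blanks. Both absorbances will also be examined separately. Only compounds negative again will be classified as having no detectable effect, at that concentration and in the conditions tested.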